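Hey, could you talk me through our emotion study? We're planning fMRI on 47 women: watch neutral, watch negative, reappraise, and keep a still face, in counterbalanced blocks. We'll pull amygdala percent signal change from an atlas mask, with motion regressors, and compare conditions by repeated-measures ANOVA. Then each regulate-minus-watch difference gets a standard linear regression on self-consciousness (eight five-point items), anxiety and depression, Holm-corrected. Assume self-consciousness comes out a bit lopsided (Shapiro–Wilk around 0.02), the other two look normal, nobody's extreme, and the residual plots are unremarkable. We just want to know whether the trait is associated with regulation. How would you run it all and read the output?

Run it as planned. Use Greenhouse–Geisser correction for the ANOVA if needed, check that negative exceeds neutral, then compare each strategy with watching negative. For each regression, report the self-consciousness slope, confidence interval and Holm-adjusted p. A negative slope means that higher scorers show greater amygdala reduction, holding anxiety and depression constant.

Could the lopsided scores mislead you? Regression assumes nothing about a predictor's normality. Skew would matter if it gave a few women excessive influence or came with badly behaved residuals, and you have neither. Keep the scores untransformed and trust the standard output. A significant slope supports an association, while a null with 47 women leaves modest effects possible.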